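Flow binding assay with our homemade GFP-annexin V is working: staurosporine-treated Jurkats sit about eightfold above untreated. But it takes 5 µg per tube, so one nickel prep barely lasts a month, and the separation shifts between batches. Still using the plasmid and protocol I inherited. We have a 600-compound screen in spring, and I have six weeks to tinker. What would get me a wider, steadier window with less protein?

My best bet is to replace the inherited fusion with plain His-tagged annexin V labeled with Alexa Fluor 647. Dye conjugates typically need around 0.1 µg per test, avoid variable GFP maturation, and escape most cell and compound autofluorescence. One milligram could cover your screen several times.

Order the gene now, and spend week one finding out why you need 5 µg. Sequence the plasmid, since an old GFP variant may fold poorly or excite weakly at 488 nm. Compare batches by fluorescence per milligram, and image an unboiled gel for cleaved GFP, because dark annexin competes for binding. Also check that staining and any washes use 10 mM HEPES pH 7.4, 140 mM NaCl and 2.5 mM calcium chloride. If 5 mM calcium helps substantially, look for EDTA or phosphate carryover.

In weeks two and three, express in BL21(DE3) with 0.3 mM IPTG overnight at 20°C, then follow nickel with size exclusion to remove aggregates. Dialyze away imidazole and Tris, and label at 2 mg/mL in bicarbonate, pH 8.3, with a threefold to fivefold molar excess of NHS dye for an hour. Desalt, aiming for one or two dyes per protein, as heavier labeling impairs binding. If you prefer to avoid conjugation, an mNeonGreen or superfolder GFP fusion purified the same way is a good alternative.

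In week four, titrate twofold from 1 µg to about 15 ng on 100,000 cells in 100 µL for 15 minutes, adding DAPI to identify leaky cells. Choose the dose by stain index, with a commercial conjugate as your benchmark and fallback. Freeze one pooled lot in single-use aliquots at -80°C, which removes batch variation from the screen.

Use the last fortnight for mock plates, comparing DMSO with 1 µM staurosporine for four hours and aiming for a Z′ above 0.5 on percent positive. Keep culture density and time from staining to reading constant, since Jurkats keep dying while plates wait.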